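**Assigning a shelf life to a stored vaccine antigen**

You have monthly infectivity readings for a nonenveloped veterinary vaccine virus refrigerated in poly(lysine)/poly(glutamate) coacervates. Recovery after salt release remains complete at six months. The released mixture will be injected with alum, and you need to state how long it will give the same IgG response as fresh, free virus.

Fully infectious virus released from these coacervates can raise less IgG than free virus without ever being heated. Expect a shortfall even on day zero, because leftover polypeptides probably hinder more than they help, perhaps by hiding epitopes or occupying alum. Evidence is limited, so check before assigning any date. Immunize with freshly encapsulated and released virus alongside free virus, matching antigen and alum. Calculate the released-to-free ratio of geometric mean IgG titers. Only if its lower confidence bound exceeds your preset margin should you proceed to aged samples, judging those by IgG too.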